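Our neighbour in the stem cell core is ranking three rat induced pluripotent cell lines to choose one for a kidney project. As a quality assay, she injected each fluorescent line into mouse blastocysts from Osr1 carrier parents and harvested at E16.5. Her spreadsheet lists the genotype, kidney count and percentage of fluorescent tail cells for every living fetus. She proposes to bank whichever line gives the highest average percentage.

Chimerism measured in living fetuses describes only the embryos that tolerated their donor cells. Mouse embryos with roughly 30–40% rat cells or more in the tail are thought to die by about E14.5, and that is also the level needed for kidney rescue. By E16.5, the best line may have lost all its strong chimeras and could rank last. Reanalysing the survivors cannot recover them.

The essential correction is to repeat the assay at E13.5, eleven days after transfer to E2.5 females. She should keep the Osr1 hosts, which leave both nephron and ureteric bud lineages open. Every embryo needs a viability score, a kidney count and a molecular host genotype, as even non-null chimeras can be missing a kidney.

Flow cytometry of dissociated tail remains the right measurement, whereas lung would be a poor guide. She should verify the link between tail and kidney in non-nulls, because rescued organs are enriched for donor cells.

For each line and genotype, she should then chart kidney count against tail percentage. The lowest percentage in a null with kidneys and the highest in a null without them mark out the threshold. She can compare lines by how often they exceed it, and by the share of live null chimeras rescued above and below it. A line that never reaches about 30–40% contributes weakly, but its ability to form kidneys is still undetermined.

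Before banking the winner, she should maintain several kidneys on filters for five to seven days in DMEM with 10% serum and look for WT1, PAX2 and LTL staining. In others, species-specific RT-qPCR normalised to mouse Gapdh should show depleted mouse Six2 and Ret relative to non-null chimeras, with mouse Foxd1 retained.

Support for these cutoffs is limited and her lines may differ, so her own charts and viability scores should guide the choice.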